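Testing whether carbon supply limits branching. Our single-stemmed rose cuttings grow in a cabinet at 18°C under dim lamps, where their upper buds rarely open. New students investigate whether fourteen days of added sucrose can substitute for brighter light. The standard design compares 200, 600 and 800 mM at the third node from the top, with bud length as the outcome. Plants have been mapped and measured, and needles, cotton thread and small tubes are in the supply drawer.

1. Assign routes by concentration, because this choice matters most. Sugar at 300 mM or above can crystallize along cotton even when it is shielded from drying. The dose then falls by an unknown amount, making sugar look ineffective. Keep 600 and 800 mM at full strength and feed them through the rachis, the leaf's central stalk.
2. For 200 mM, thread a wick through a 0.5 mm hole about 5 mm below the node. Inspect it for crystals, since the limit probably depends on humidity and sealing.
3. For the stronger doses, prepare 205 and 274 g/L sucrose. Support a filled 1.5 mL tube beside the target bud's own leaf so that sugar enters nearby.
4. Remove all but the two leaflets nearest the stem. Cut the rachis tip and submerge it immediately to limit air entry, refilling as needed.
5. On day seven, remove another 0.5 cm and reimmerse promptly to provide a fresh absorbing surface. Recut earlier if the tube loses no more weight than an evaporation blank.
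6. Give each route an osmotically matched control of mannitol, which rose does not metabolize. Never fit one dose-response curve across routes, because they injure plants differently.
7. Verify delivery by supplying about 3% of the sucrose as ¹³C-sucrose. On days four and eight, sample the bud's internode and both neighbors. Calculate δ¹³C (‰) = (R/0.0112372 − 1) × 1000, where R is ¹³C:¹²C. Values above those of water-fed plants show arrival in the stem. To show import into buds, sample them too.
8. Include wick-fed benzylaminopurine at 50–500 µM to establish that buds can grow. Sugar may fail in dim light even when delivered, so restrict conclusions to your light level.
9. Continue weighing through week two, when delivery is unconfirmed. This procedure rests on one cultivar, so pilot it on yours.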